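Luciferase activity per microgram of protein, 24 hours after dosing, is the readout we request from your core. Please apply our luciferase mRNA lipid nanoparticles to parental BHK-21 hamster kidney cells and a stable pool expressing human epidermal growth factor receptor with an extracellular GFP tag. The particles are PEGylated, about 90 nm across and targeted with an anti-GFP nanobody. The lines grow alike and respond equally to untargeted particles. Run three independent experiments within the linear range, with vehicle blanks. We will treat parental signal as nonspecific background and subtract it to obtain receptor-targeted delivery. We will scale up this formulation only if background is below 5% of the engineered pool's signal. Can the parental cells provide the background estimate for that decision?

The required background is the signal that the engineered pool would give if the nanobody had no GFP to bind. If delivery depends on the tagged receptor, the pool should be bright and the parental cells dim. The question is whether that contrast could arise without targeting.

The likeliest route is that receptor overexpression or stable selection has increased general uptake, endosomal escape or translation. Any of these should also increase the response to untargeted particles, yet the lines respond equally. Their similar growth, together with protein normalisation, likewise removes cell number as an explanation.

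The nanobody could alter particle stickiness or serum protein adsorption, but both lines receive the same nanobody-bearing formulation, so the parental measurement includes that uptake. Native hamster receptor does not compromise the control, because the nanobody recognises GFP, which parental cells lack. GFP fluorescence cannot masquerade as luciferase activity, since luminescence is read without excitation light.

Subtraction also assumes that the two uptake routes roughly add. Receptor binding might divert some particles from nonspecific uptake in the engineered pool, but parental signal would then overestimate background, making the criterion conservative. Cells in the pool that express little receptor would similarly reduce the contrast and could not produce a false pass. Working within the linear range excludes saturation, vehicle blanks establish the assay floor, and three independent experiments show how reproducibly the ratio falls below the threshold.

The parental cells therefore provide a suitable background estimate, and the experiment should proceed as planned. The scale-up criterion is met if blank-corrected activity per microgram in the engineered pool is more than twenty times that in the parental cells.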